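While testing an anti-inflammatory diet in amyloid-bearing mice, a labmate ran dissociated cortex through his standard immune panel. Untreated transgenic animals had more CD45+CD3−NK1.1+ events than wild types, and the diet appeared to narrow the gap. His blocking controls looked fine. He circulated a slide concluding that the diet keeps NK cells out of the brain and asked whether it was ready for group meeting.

The diet might instead be changing myeloid cells. In ALS-model cord, microglia and CD45-high F4/80+ cells can be NK1.1-positive, and microglial Klrb1c induction suggests expression that blocking would leave intact. That finding is disputed and needs testing in amyloid cortex.

He should repeat the stain, separate myeloid populations by CD45, CX3CR1 and F4/80, and compare NK1.1+ counts within each. His conclusion requires a fall in nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells. Meanwhile, the slide should name only the markers, since even "innate lymphoid cells" assumes a lineage he has not shown.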